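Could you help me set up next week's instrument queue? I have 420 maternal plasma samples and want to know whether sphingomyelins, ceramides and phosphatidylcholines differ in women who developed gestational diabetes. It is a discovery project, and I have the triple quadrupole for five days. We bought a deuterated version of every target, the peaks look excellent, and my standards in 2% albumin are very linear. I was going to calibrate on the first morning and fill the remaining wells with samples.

The most useful change is to make room for a full calibration series on every plate. Your labelled compounds correct a great deal, but the ratio of analyte to standard can still wander over five days, especially for sphingolipids. Should the slope climb by a quarter, Friday's samples would read about a quarter too high on Monday's line, however linear it was.

Here is how I would organise the week.

1. Lay out six plates of 70 samples, assigning cases and controls at random. Add eight calibrator levels to each, space those series evenly in the queue, and finish with an extra series.
2. Mix a little of every plasma into a quality control (QC) pool, and scatter six aliquots through each plate.
3. Build a separate regression for each lipid in each series: area ratio = a + b × concentration, weighted by 1/concentration. Pass it if r² exceeds 0.99 and at least six levels back-calculate to within 25% of nominal.
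4. Quantify each sample and QC as (area ratio − a)/b, taking a and b from the passing series nearest by the clock. For wells late on a plate, that will often be the next plate's series. Check that the software does not merge the calibrators, since that would leave the drift in your results.
5. For each lipid class, plot slopes and QC concentrations across the week. Compare the QC coefficient of variation with what the first curve alone gives. Look for 25% or less, without a trend or steps.
6. If a stretch fails those checks, reinject the samples you need as interleaved replicates alongside fresh calibrators.

I cannot predict whether your slopes will rise, fall or hold. If the phosphatidylcholines have steady slopes and QCs, you may pool their curves. Smoothing on the QCs with LOESS is another option, and my plan has not been shown to beat it.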